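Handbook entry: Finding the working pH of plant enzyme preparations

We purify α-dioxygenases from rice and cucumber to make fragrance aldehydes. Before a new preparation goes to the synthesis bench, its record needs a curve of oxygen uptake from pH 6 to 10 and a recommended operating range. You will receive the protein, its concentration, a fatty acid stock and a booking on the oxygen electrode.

1. Leave out universal mixtures, phosphate, PIPES, HEPES and MOPS. These can inhibit α-dioxygenases, and a mixture carries its inhibitor into every measurement, lowering and reshaping the curve.
2. Use separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. No single buffer can then spoil the entire range.
3. Run Tris and glycine side by side at pH 9, and plot both. With pH equal, a gap reveals a buffer effect.
4. Repeat that check for each protein, because few family members have been examined.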